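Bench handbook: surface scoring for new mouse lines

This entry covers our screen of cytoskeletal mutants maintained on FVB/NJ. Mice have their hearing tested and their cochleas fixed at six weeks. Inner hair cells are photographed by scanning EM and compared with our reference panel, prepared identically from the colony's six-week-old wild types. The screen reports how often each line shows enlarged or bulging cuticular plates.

1. Read the ages on the sample records. Normal FVB/NJ plates can expand and develop a knob by about four months, which makes a young panel misleading for older mice and calls for older controls and sections. Here, both specimens and panel are six weeks old, so use the panel as it stands.

2. Select fields at the panel's cochlear position and viewing angle. Location and tilt can both alter how large a cell's apex appears.

3. Mark enlargement and knobs separately against the panel. Healthy plates look regular at this age, so a clear departure counts as abnormal, with no sectioning needed to exclude aging.

4. Give fused or disordered bundles their own score. Plate and bundle defects need not occur together or have the same consequences for hearing.

5. Divide affected cells by cells examined for each mouse. This keeps animals comparable when different numbers of cells survive dissection.

6. Report both fractions alongside the hearing results for that cochlear region. Keep abnormal plates in the count even if the mouse hears well, because swelling can coexist with good responses.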